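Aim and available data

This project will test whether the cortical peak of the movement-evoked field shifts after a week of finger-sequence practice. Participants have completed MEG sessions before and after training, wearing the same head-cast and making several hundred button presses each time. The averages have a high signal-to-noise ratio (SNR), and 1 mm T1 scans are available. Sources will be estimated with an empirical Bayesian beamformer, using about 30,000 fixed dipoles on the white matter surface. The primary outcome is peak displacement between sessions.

Dipole orientation will be settled first, because changing it can move a peak by around a centimeter, which could rival any training effect. Our preferred model uses white-to-pial link vectors. These differ from white-surface normals by about 25° and allow for columns crossing the boundary obliquely. We expect nothing from full-resolution or patch-averaged normals, whose roughly 10° correction is below the approximately 15° that MEG can distinguish.

1. **Anatomy.** White and pial surfaces will be reconstructed with paired vertices. One will be decimated by vertex removal, and its retained indices and triangulation will be applied to the other to preserve the pairs.

2. **Forward models.** Each dipole will sit at white position w with orientation (p − w)/‖p − w‖, p being the paired pial position. Decimated normals will serve as the reference. Lead fields will be computed afresh for each candidate.

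3. **Screening.** With signs made consistent, the angle between candidate orientations a and b will be calculated at each vertex as atan2(‖a × b‖, a · b). Mean differences under about 15° will be considered unlikely to help.

4. **Calibration.** Patches simulated at our SNR will be inverted with orientation errors increasing in steps of about 7°. The angle that costs 3 units of free energy relative to the true model will replace the provisional threshold.

5. **Selection.** All candidates will be fitted to identical data, and the reference free energy will be subtracted. Differences above 3 and below −3 will be counted separately. Orientation methods and any alternative location surfaces will be compared across participants by random-effects family inference.

6. **Outcome.** The selected model will be applied to both sessions before displacement is measured. We will also report how peak positions vary between candidates.

The preference for link vectors rests on limited evidence about fit, without anatomical confirmation. We will not assume that it extends to induced activity or coarser meshes.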